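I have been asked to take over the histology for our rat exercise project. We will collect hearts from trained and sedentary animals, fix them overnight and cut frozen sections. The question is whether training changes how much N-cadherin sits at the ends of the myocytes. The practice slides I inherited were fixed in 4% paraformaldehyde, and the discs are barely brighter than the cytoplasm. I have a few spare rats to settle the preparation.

Long paraformaldehyde (PFA) fixation may be hiding the epitope, so my first candidate is 3% glyoxal in PBS alone. For 200 mL, I need 15 mL of 40% stock and 185 mL of PBS, and I will note the pH.

I could copy a brain recipe, but those contain acetic acid. In mouse heart, even 0.8% acid can lower N-cadherin contrast roughly sixfold, throwing away the reason for switching. Stronger acidified mixtures also shrink the fibers, which would confuse any effect of training. Ethanol stays out too.

I will perfuse with PBS and then fixative, immerse overnight at 4°C, wash, and give the tissue a night each in 15% and 30% sucrose before freezing.

The evidence is limited and comes from mice, so rat needs its own check. My spare tissue will cover plain glyoxal, glyoxal with each additive separately, and both 15-minute and overnight PFA. I will draw intensity profiles across discs, divide peaks by valleys, and choose the fixative with the best contrast and intact fibers.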